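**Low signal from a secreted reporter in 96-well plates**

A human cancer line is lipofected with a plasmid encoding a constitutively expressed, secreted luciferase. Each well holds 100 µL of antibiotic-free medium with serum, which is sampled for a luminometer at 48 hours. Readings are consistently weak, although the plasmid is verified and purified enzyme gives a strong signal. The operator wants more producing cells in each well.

**Possible cause.** Lipofection may be sending the cells into caspase-dependent apoptosis. A sensitive line can lose over half its cells despite mild medium, and a luminometer cannot distinguish that loss from poor delivery. Adding more complexes may worsen it.

**Remedy.** Have a pan-caspase inhibitor in place before the complexes arrive, and keep it there. This can preserve cells and enlarge the expressing share, although the reason for the latter is unresolved.

1. Prepare 50 mM Q-VD-OPh in DMSO. Z-VAD-FMK is another option.
2. Dilute it to 100 µM in complete medium. Stock volume is final concentration × medium volume ÷ stock concentration, so 10 mL requires 20 µL and contains 0.2% DMSO.
3. Put 100 µL of this medium on each well and wait 20 minutes.
4. Pipette the complexes directly into it.
5. Maintain treatment until sampling or 48 hours, whichever is sooner, supplementing any replacement medium. For later collections, wash twice at 48 hours and return to normal medium.

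**Verification.** Set up triplicates at 10, 30 and 100 µM, with matched DMSO and untransfected controls. Besides reading luminescence, transfect parallel wells with a GFP plasmid. Pool their detached and adherent cells, and measure dye exclusion and fluorescence. Multiply the total count by the viable fraction and by the fluorescent fraction of live cells. Adopt the lowest dose giving the full yield. Reduced PARP cleavage or a smaller sub-G1 population confirms that apoptosis was inhibited.

**Cautions.** The evidence is narrow, resting on cancer lines and Lipofectamine 2000, so verify the gain in your format. It will be smaller if toxicity is slight or bypasses caspases. Do not apply this fix to assays of caspase-dependent biology, and treat signaling reporters cautiously, since surviving cells may still be stressed.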